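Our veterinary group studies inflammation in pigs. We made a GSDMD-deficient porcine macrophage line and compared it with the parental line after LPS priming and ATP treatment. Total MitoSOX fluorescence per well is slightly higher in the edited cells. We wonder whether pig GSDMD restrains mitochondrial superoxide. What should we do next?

First test whether parental wells read lower because their cells ruptured. Compare both lines, with and without ATP, in ordinary medium and in 5 mM glycine, supplied an hour before ATP and maintained until reading ends. Glycine holds cells together without closing GSDMD pores, letting their ROS be counted. Do not assume it protects pig cells: sample supernatants before staining and confirm that lactate dehydrogenase release becomes similarly low in both lines. Then compare fold increases over matching controls. If the parent now reads higher, that suggests GSDMD promotes superoxide and lysis reversed your result.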